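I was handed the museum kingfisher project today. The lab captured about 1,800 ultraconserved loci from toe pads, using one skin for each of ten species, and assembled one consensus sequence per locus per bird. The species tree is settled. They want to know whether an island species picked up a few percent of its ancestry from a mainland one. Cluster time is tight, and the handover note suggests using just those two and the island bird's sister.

Data like these arise when specimens are scarce: each bird's two alleles get collapsed into one sequence, which says little about population size. That may be why a decisive bpp result for weak introgression can come or go with the species included and the other gene flow modelled. The evidence is thin, so I need to check our own data.

I'll queue all ten species first, on the fixed tree, splitting the loci into random halves. Next I'll look for major gene flow elsewhere, including between sisters and ancestors. Meanwhile I can run several triplets, plus sets of about five containing those lineages. The five- and ten-species sets each need fitting with and without the major events.

For each direction, with a uniform prior on the introgression probability φ, I'll compute B ≈ Prior(φ<0.01)/Posterior(φ<0.01), then recheck at 0.001. Above 100 means support, and 0.01 or less means rejection.

Agreeing triplets won't reassure me, since they can share omissions. Support must persist throughout, including with all ten. Otherwise I'll write "unresolved", because the biggest run isn't necessarily right either.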